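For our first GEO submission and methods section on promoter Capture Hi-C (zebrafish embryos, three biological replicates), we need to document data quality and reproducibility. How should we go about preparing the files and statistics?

I'd process all three replicates through one pipeline, such as HiCUP followed by CHiCAGO, and build a single per-replicate QC table that serves both GEO and the paper.

GEO needs its metadata spreadsheet, raw paired FASTQs and processed files, with MD5 checksums for checking the transfer. Include per-replicate contact counts, scored interactions in ibed or BEDPE format, the bait map, restriction fragment map and probe coordinates. Keep everything on one stated assembly, such as GRCz11, and say whether alternate contigs were excluded.

In the table, report total read pairs, uniquely mapped pairs, valid pairs, duplication, cis fraction, capture efficiency, median reads per bait and significant interactions. Give each percentage's denominator, since pipelines differ.

For reproducibility, show pairwise correlations of bait contact counts, stratified by distance because distance decay inflates agreement. Report loop overlap at matched depth too, both exactly and within a tolerance, stating the caller and denominator. Expect modest exact overlap, because sparse counts often shift a loop's call by several fragments. Start at 20 kb, but the benefit varies between datasets, so check the tolerance against your distances between nearest same-bait calls across replicates. If the replicates agree, call the final set jointly in CHiCAGO at the usual score of at least 5.

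The methods should give strain, stage, embryos per replicate, what made replicates independent, fixation, enzyme, capture design, PCR cycles, sequencing format, and software versions and settings.

Submit a few weeks before the manuscript, keep the record private, and generate a reviewer token once you have the accession.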